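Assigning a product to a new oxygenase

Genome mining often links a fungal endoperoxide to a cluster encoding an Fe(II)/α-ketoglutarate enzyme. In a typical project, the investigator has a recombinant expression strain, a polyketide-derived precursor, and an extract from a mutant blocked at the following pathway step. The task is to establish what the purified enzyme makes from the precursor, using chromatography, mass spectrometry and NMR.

The most consequential choice is to begin without supplemental iron. Conventional assays supply far more Fe(II) than the protein binds, and the excess can isomerize an endoperoxide. The isomer passes the mass check and may be stable enough for NMR, leading to a false functional assignment.

Enzyme prepared without chelators can retain sufficient metal for turnover. It is incubated at about 10 µM with substrate (250 µM), α-ketoglutarate (2.5 mM) and ascorbate (4 mM) in Tris-HCl (50 mM, pH 7.5) at 30 °C for up to 2.5 hours. A companion reaction contains FeSO₄ (100 µM). Both are stopped without acid, and their retention times are compared with those in the mutant extract. An inactive preparation may be reconstituted with iron and desalted.

A peak that supplants another of identical mass in the companion reaction is suspect. Since direct evidence is sparse, the original product should be challenged with enzyme-free Fe(II) and ascorbate. The condition preserving that product is then scaled up. Hydrogenolysis over palladium on carbon supports a peroxide assignment if it adds 2.016 Da, although the diol may rearrange.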